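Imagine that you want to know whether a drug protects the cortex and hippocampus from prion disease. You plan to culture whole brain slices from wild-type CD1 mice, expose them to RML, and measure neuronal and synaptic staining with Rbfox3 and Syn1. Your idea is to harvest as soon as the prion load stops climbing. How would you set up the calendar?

Start with what happens in cerebellar slices from the same mice. The prion load stops climbing near day 77, but the two markers fall detectably only around day 140. Harvest at the plateau there, and your drug has no visible damage to prevent.

Now, RML replicates about half as fast in whole brain slices. Expect a long wait, possibly longer than in cerebellum, but don't just double the date. You have to find it.

Take two preparations and your own titrated inoculum. Set up untreated infected slices, age-matched slices given uninfected homogenate, and infected slices given a known anti-prion compound. Measure stained area in your chosen regions on days 84, 112, 140 and 168, with most replicates late and spares for later still. Prepare a backup too, because whole brain batches can die partway through.

Then ask two questions at each harvest. Have the untreated infected slices lost signal against the uninfected ones? Does the known compound rescue it? Schedule your drug experiment only for a date when both answers are yes.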